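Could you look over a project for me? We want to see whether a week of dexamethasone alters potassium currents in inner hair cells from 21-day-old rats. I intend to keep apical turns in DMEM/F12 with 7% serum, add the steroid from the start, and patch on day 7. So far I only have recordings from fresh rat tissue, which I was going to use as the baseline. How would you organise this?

Run an untreated pilot first, because culture alone could produce your apparent steroid effect. Apical cells from post-hearing gerbils stay recordable for at least eight days, yet ordinary medium costs them their fast BK current by about day 5. The immature inward rectifier also reappears, reaching about 100 pA by day 8. That evidence is thin and may not transfer to rats, so check survival and currents on days 0, 4 and 7.

Give half the pilot explants roughly 2.2 mM HEDTA, adjusted until free calcium is about 40 µM. Millimolar calcium closes most resting transducer channels, whereas low calcium increases the depolarising current that helps maintain BK.

Read BK near −25 mV, 0.7–1 ms into a step from −84 mV, since the slow delayed rectifier masks its loss later. Look for inward current that activates on hyperpolarisation from −64 mV, and avoid fitting leak at very negative potentials.

If low calcium helps, test dexamethasone in it against seven-day vehicle cultures, keeping your fresh recordings as a second reference.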